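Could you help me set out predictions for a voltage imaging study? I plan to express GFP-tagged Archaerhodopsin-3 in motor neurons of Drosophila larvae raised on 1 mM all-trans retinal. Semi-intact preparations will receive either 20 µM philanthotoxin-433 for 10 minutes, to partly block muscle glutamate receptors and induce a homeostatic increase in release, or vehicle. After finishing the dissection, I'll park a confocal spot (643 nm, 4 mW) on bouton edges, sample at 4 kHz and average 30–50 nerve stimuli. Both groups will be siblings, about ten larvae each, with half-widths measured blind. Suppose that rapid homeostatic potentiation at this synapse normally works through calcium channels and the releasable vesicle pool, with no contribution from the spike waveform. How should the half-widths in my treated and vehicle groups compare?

We can start with where the toxin acts. It blocks muscle glutamate receptors, and the terminal compensates by releasing more. By our premise, that compensation leaves the spike alone, so a width difference would need another source.

Could Archaerhodopsin prevent the compensation? It is a proton pump, so illumination could shift voltage or pH. But we induce potentiation before imaging, then illuminate only a small spot, in the same way in both groups. Expression alone would have to disrupt the plasticity, and we have little reason to expect that. Even then we would predict equal widths, although they would mean less. Recording smaller miniature potentials with near-normal evoked responses in this line would confirm that compensation occurred.

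Could our measurement hide a change? The sensor's response and 0.25 ms sampling slightly smooth a spike lasting roughly a couple of milliseconds, but they do so equally in both groups. With averaging and interpolation, we should still see appreciable broadening.

So we expect essentially the same half-widths in treated and vehicle larvae, with a ratio near one, even though the treated terminals release more vesicles per spike.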